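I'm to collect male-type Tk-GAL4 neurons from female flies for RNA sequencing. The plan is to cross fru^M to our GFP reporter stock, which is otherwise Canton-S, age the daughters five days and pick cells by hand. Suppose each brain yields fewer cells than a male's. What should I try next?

Before changing the dissociation, I should question the assumption that one active copy of a switch gene converts an animal completely. Counting active copies ignores the partner allele, and where that partner matters, supposedly equivalent animals develop differently.

My daughters would be fru^M/+, in which these neurons are incompletely specified. I could spend weeks trying to recover cells that were never labeled, then sequence a partial set as though it were the whole.

The same single copy over the fru^4-40 deficiency gives the male five or six per hemibrain, for reasons nobody knows. So I'll put fru^4-40 into the reporter stock, recombining it with any third-chromosome transgenes, and repeat the cross. I won't sharpen the labeling with fru^FLP, a hypomorph that would change the genotype again. Before picking more cells, I'll count them in intact brains, faint ones included, keeping fru^M/fru^4-40 females, fru^M/+ females and +/fru^4-40 males separate.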